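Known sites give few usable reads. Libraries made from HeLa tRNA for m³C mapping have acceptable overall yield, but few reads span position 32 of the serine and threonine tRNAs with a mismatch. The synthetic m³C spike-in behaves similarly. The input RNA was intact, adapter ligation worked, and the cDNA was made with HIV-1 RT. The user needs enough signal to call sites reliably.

The customary fix is another error-prone or m¹A-adapted enzyme, such as RT-1306, but those traits need not predict m³C bypass. Switch to ProtoScript II. Though derived from M-MuLV, it tends to terminate less than HIV-1 RT and misincorporate slightly more than either HIV enzyme. Supplement its standard buffer with 1 mM dNTPs and 10 mM DTT, and incubate at 42 °C for one hour, then at 35 °C for 16. Evidence for this ranking is limited, and low magnesium may handicap HIV enzymes, so confirm that mutated read-through increases on the spike-in.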